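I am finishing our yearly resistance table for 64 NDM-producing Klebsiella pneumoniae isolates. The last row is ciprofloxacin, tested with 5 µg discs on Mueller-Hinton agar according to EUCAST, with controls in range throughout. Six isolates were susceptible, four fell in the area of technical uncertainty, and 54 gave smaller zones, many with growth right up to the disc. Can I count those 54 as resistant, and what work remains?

The disc here contains ciprofloxacin, and that settles your question. Small zones in NDM-producing Enterobacterales need confirmation when the drug is cefiderocol, whose uptake depends on iron and whose disc results can be falsely resistant even below the area of technical uncertainty. Ciprofloxacin does not depend on iron transporters to enter the cell, and its disc test is well established. Extensive fluoroquinolone resistance is also expected in these organisms, which commonly carry target mutations and other resistance genes.

Go ahead in the usual way.

1. Count the 54 isolates as resistant without further testing.
2. Handle the four uncertain results under your normal EUCAST procedure, for example by determining a standard MIC.
3. Confirm that each patient contributes only one isolate.
4. Divide the number in each final category by 64, assuming no duplicates, and state the method and breakpoint version.

Resistance will come to between 84% and 91%, depending on those four. There is no reason to order iron-depleted broth or delay the table.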